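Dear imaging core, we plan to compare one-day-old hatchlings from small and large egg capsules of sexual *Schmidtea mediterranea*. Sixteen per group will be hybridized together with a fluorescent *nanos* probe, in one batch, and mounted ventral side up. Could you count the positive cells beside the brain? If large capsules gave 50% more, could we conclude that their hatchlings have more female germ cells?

Dear colleagues, batch variation would be the usual worry, but you are staining everything together.

Our concern is that a single marker names the cell type in an immature tissue. Lineages often share markers outside the places where those were validated. In mouse colon, for instance, the standard rule for recognising dendritic cells also admits certain macrophages, a different immune cell, and inflates the count.

Your *nanos* count also pools two populations, and an increase in either would look like a larger germ line. At this age, roughly 60% of anteroventral *nanos*-positive cells lack *piwi-1*, found in germ cells and stem cells, and are probably somatic. They raise female counts about 2.5-fold, while male counts escape.

Please add *piwi-1* in a separate channel, plus DAPI. A *klf4l* probe won't serve, because it marks only about 56% of female germ cells. We will then compare double-positive cells per animal, requiring both signals around one nucleus in a single confocal section.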